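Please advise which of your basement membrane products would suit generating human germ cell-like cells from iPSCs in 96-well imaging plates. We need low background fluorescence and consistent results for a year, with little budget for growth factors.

The best fit is a growth factor-reduced, phenol red-free basement membrane extract, bought as a single lot. I'm not a supplier, but Corning's growth factor-reduced, phenol red-free Matrigel meets that description. Reduced growth factor Geltrex and Cultrex are good alternatives if cheaper or already working with your lines, though check their phenol red content. Defined laminin or vitronectin coatings are more consistent, but don't assume they can replace the matrix overlay.

I'd set it up as follows:

1. Use black-walled plates with optical polymer bottoms, which usually hold cells better than glass. Coat with 1% matrix for an hour at 37°C, and fill the outer wells with PBS to limit evaporation.
2. Test 30,000 to 60,000 cells/cm², roughly 10,000 to 20,000 per well, with 10 µM Y-27632 for the first day.
3. Include 2% matrix for the first three days, mixing it into cold medium. This overlay allows induction with about 10 ng/mL BMP4, started the day after seeding, compared with 200 ng/mL or more in aggregates. Advanced RPMI with B27 is a suitable base.
4. Score SOX17, TFAP2C and OCT4 triple-positive cells around day 5. Matrix can trap antibodies, so wash generously, include a secondary-only control and image confocally if possible.

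For consistency, test two or three lots on your own cells and reserve the best. A plate needs roughly 0.7 mL, so 50 mL should cover one a week for a year with some spare. Check the expiry date, freeze single-use aliquots and record the protein concentration, since the same percentage can mean different doses between lots.

To save on growth factors, test whether you can omit SCF, LIF and EGF over such a short assay. You can also drop BMP4 if the overlay goes on early. Seed 35,000 cells/cm² in Essential 8 with 10 µM Y-27632, and change to the same medium plus 4% Geltrex at 2 to 2.5 hours. Waiting until the next day gives epiblast-like or amniotic cysts without germ cell-like cells. Withdraw Y-27632 at 24 hours, renew the overlay daily and expect a few percent positive cells on day 3. This roughly doubles matrix use, so pilot it before ordering, especially with another brand. It relies on the cells' own signalling, so I'd keep some low-dose BMP4 wells when comparing lines.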